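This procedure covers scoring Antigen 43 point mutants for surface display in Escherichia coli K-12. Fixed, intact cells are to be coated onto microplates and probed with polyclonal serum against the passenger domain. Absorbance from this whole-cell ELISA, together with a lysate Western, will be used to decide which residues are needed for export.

A well develops colour when the passenger is outside and the serum can bind it there. Binding alone can fail: Shigella flexneri exports IcsA with serine replacing either paired cysteine, but one polyclonal that blots it normally misses it on fixed, intact cells. That is grounds for checking blank Antigen 43 wells.

1. Incubate intact mutant and parent (10^9 cells/mL, PBS, 37°C) with and without 20 µg/mL proteinase K, to test exposure independently of surface epitopes.
2. Add one volume of SDS sample buffer and immediately heat for 15 minutes at 100°C, to stop digestion.
3. Blot for passenger and a protease-sensitive periplasmic marker. Adjust digestion until the parent's passenger goes while both strains keep the marker, showing that their outer membranes held.
4. Insert triple FLAG near the passenger's C terminus for a second readout. Co-stain fixed, unpermeabilized cells with anti-FLAG and serum, both at 1:100.
5. List a residue as needed for export only if its mutant is digested solely after permeabilization and shows neither tag staining nor release into the medium. Score tag-positive mutants digested on intact cells as displayed.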